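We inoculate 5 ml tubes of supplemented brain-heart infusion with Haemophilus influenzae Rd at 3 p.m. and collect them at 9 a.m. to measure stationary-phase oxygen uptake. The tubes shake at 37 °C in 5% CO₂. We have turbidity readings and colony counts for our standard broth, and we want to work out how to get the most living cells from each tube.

Begin with what a plate measures:

Live count at harvest = cells produced × fraction surviving.

Choosing broth for rapid growth ignores the second factor, as does turbidity, which includes dead cells. Next, consider what the cells experience:

Final pH = starting pH − fall during incubation.

Growth releases acid, so a neutral start means an acidic finish, which probably reduces survival. Extra base should therefore help until alkalinity costs more growth than it saves in deaths. Since H. influenzae still grows well from pH 9.0, the search must reach that far. Expect roughly fourfold more survivors than from 7.5.

This reasoning cannot locate the optimum, and the evidence is limited, so measure it. Titrate cooled, autoclaved broth to 7.5, 8.5 and 9.0 with NaOH, filter it, and add fresh hemin and NAD. Inoculate equally and plate at 9 a.m., on three different days. Choose the pH that maximizes colonies × dilution factor ÷ ml plated, then check its effect on oxygen uptake.

The argument fails with added ornithine, whose decarboxylation drives pH upward.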